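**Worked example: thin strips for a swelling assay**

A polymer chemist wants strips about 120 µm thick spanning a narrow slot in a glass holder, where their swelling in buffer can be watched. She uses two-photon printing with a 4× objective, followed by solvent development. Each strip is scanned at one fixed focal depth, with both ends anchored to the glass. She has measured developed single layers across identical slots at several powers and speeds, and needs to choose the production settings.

The first decision is whether the calibration represents the finished object. Single-layer measurements can be a poor guide when a tall part is assembled from successive planes. Under low magnification, those planes may overlap geometrically yet shrink or come apart during development, probably because their margins are only lightly crosslinked. The vertical spacing must then be established with developed multilayer blocks.

Here, each strip is written at one depth. There is no vertical spacing to choose and no interface between layers to fail. The measured single-layer thickness is the strip thickness, and the ordinary calibration applies directly.

1. Discard settings at which the test layers washed away, tore or detached. Judge this after development, since an underexposed strip may be visible in the resin and still disappear.
2. For each speed, plot developed thickness against power, including the scatter between replicates.
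3. Read off the power that gives 120 µm. Interpolate between neighbouring measurements if necessary, but stay within the measured range.
4. Among the suitable combinations, choose a fast one that lies comfortably above the survival threshold, so that a small drift in laser output will not spoil the batch.
5. Retain the line spacing, focal depth, glass treatment and development procedure used for calibration. These affect the exposure, anchoring or final size of a strip.
6. Print one holder and image it before and after development. Confirm in side view that the strips are continuous, attached at both ends and within the thickness tolerance. If they are slightly too thick or thin, adjust the power along the curve.
7. Print the remaining holders, and record each strip's developed dimensions before adding buffer. These are the starting values for the swelling calculation.

The resulting settings belong to this resin, developer and objective, and should be measured afresh if any of them changes. Stacked test blocks would become necessary only if a later design called for thicker strips built from several planes.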